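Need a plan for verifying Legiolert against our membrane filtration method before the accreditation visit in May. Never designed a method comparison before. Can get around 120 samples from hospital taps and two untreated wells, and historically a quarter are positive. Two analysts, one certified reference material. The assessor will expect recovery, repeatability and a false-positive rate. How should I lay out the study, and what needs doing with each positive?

Split every sample between both methods and analyse the paired counts following ISO 17994. Thirty positives may be inconclusive, so favour known positive outlets and agree acceptance limits beforehand.

- For recovery, spike both water types with your reference material at two levels, five replicates each, with unspiked blanks.
- For repeatability, have each analyst run ten replicates of one spiked sample.
- For false positives, subculture positive wells from every positive tray (all if few, otherwise five) onto BCYE with and without cysteine, adding GVPC for well water. Report the proportion of tested wells that fail confirmation, by water type.

Before calling anything false, check it by MALDI-TOF or species-specific mip PCR. Some environmental L. pneumophila both grow weakly without cysteine and fail latex, which would inflate your false-positive rate. Record typical colonies with that pattern as presumptive until identified. Confirm membrane colonies identically, and freeze discordant isolates.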